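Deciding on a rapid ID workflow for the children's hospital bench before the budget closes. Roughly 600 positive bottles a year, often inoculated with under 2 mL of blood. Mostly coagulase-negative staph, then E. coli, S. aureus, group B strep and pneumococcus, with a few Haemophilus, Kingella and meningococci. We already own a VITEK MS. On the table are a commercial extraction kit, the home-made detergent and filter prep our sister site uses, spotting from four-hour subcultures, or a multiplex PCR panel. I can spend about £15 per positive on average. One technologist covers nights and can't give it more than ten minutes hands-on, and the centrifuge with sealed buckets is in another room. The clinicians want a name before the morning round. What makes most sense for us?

I'd adopt your sister site's detergent and filter prep. It needs no centrifuge, should cost a few pounds, and usually gives a name within an hour. Small blood volumes matter little once bottles flag.

1. Run one batch about 90 minutes before the round, in a safety cabinet, checking that it fits ten minutes hands-on. Budget for a manifold and pump.
2. Inoculate warm chocolate agar at flagging, so young growth can rescue failures.
3. Verify about 50 bottles against colonies, species by species, spiking in rarer organisms. Alkaline Brij/CAPS buffer may lyse meningococci, losing them during filtration. This varies between labs, so check their recovery, plus Haemophilus and Kingella. Confirm pneumococci separately, and keep suspected meningococci contained until inactivated.

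If the timing fails, use four-hour subcultures, accepting that late flags and fastidious organisms will miss the round. Kits generally need centrifuging. PCR, at roughly £100, is affordable for perhaps one bottle in ten, so reserve it for the sickest children and Gram-negative diplococci, which you should phone through immediately.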